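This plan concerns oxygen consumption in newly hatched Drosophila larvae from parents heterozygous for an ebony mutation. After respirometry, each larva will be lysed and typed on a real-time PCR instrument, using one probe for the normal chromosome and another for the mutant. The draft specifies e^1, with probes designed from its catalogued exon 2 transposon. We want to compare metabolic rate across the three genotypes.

We will substitute e^11, because the catalogued e^1 site can amplify like wild type, making homozygotes appear normal or heterozygous. The e^11 allele has a deletion of about 500 bp and no detectable protein, despite elevated mRNA. We will sequence its breakpoints in our stock, place the normal probe within the deleted segment and the mutant probe across the junction, and validate both on known genotypes. Reports on e^1 are mixed, so before any use of it, test dark homozygous adults. A normal-allele signal rules that assay out.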